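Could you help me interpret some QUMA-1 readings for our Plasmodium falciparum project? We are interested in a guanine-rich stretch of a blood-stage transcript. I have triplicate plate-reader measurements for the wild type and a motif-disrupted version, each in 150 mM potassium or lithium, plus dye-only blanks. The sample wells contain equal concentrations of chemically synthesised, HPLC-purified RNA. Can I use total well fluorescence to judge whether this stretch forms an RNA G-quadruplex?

Total QUMA-1 fluorescence becomes misleading in fixed parasites, where nuclear DNA appears to supply much of the signal. Your wells hold synthetic RNA, so there is no genome to compete for the dye. You can analyse the readings in the usual way, with no nuclease treatment.

First, subtract the dye-only blank for the matching salt from each well. Then average the replicates and plot all four conditions with their spread. Compare wild type with mutant in potassium, and compare potassium with lithium for each RNA.

Potassium stabilises quadruplexes much better than lithium does. If your stretch folds, you should expect the wild type in potassium to be brightest, with a weaker response in lithium and little salt dependence in the mutant. Similar readings across all four conditions would give no support for a quadruplex that depends on this motif.

Describe a positive result as evidence that the RNA can form a quadruplex in vitro. How much of the transcript is folded inside a living parasite remains a separate question.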